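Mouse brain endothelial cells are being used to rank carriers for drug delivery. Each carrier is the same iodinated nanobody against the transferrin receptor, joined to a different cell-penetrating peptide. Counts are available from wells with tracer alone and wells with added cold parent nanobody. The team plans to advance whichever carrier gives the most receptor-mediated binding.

Most people would subtract the competed wells and rank the differences. Consider what those wells contain, however.

Tracer alone gives R + A + B, where R is receptor binding, A is background that cold nanobody displaces, and B is background that stays. Full competition leaves B, so subtraction returns R + A. A carrier could win merely by having a large A, which a peptide-free competitor does not rule out.

Cells lacking the target give A + B without competitor and B with it. Their drop isolates A, and therefore:

R ≈ drop on target-bearing cells − drop on target-free cells.

Measure all four conditions for every peptide and stereoisomer, using the closest available negative line and identical cell amounts, concentrations and incubations. Convert to percent of added activity and carry all four uncertainties into the ranking.

Both lines should fall to the same B. Otherwise, titrate the competitor on each and treat the ranking as approximate. Incomplete competition hides some R, so the uncorrected difference can err either way.

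Support for this reasoning is narrow, and the correction is unvalidated. Your negative wells will show which carriers need it.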